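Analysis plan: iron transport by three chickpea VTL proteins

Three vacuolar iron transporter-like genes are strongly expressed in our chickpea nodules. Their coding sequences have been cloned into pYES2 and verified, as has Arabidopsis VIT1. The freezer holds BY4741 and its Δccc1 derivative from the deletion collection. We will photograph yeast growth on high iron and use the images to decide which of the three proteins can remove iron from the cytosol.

The natural first move is to transform the mutant already in the freezer. We will begin with DY150 Δccc1, a W303 derivative, because a plant VTL that restores growth in DY150 can show no rescue in BY4741. Extra transformants would not reveal such a false negative, since all would share the same background.

1. Request DY150 Δccc1 and its wild-type parent. If they are unobtainable, delete CCC1 in another W303 strain and validate that mutant before use.
2. Transform the mutant separately with each candidate, empty pYES2 and VIT1. Transform the parent with empty pYES2. Add a VTL known to complement if one is available, because rescue by VIT1 does not prove that weaker activity is detectable.
3. Spot fivefold serial dilutions on synthetic galactose medium lacking uracil, with and without 5 mM FeSO4.
4. Accept the plates only if everything grows without added iron, and high iron suppresses the empty-vector mutant while the positive controls grow. Titrate the iron if separation is poor.
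5. Score each candidate against the empty-vector mutant. Partial rescue counts, even if it falls short of wild-type growth.
6. Retest any negative from a BY4741 pilot in DY150 before other troubleshooting. Meanwhile, record it as "did not complement in BY4741; inconclusive because VTL complementation can depend on background."
7. For negatives in DY150, try less iron and examine protein accumulation and localisation. Continued failure will not exclude transport in chickpea.

We will take rescue as support for iron export from the cytosol. It will not tell us whether iron enters the vacuole or leaves the cell, which other metals are carried, or where the protein sits in nodules.

The evidence behind the strain choice is thin, and the cause is unknown. BY4741 may serve for some transporters, which we can check for ours by plating both backgrounds together.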